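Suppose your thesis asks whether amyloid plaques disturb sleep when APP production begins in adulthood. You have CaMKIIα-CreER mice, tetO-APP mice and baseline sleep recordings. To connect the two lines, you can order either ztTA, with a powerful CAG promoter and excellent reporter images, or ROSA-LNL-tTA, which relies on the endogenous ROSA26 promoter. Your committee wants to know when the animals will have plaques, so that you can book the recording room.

Most of you would order ztTA, and you might then spend a year recording mice with normal APP levels. A strong promoter helps only if excision, tTA production and responder activation all work together. With neuronal CreER and tetO-APP, ztTA can leave cortex without detectable transgene, whereas the modest ROSA-LNL-tTA gives roughly two to three times endogenous APP. Nobody knows why, and the evidence is narrow enough that other crosses could rank them differently.

So order ROSA-LNL-tTA, and allow for zero until you have tested your own triples. Induce about four, wait two weeks, and blot with human-specific 6E10 beside untreated triples and a positive lysate. Then probe total APP with Y188. Divide each APP/GAPDH ratio by the nontransgenic mean ratio. An answer of one means you have added nothing.

Only now can you answer your committee. Plaques within a year usually take five- to tenfold expression, depending on the mutations. Even a working converter may therefore be too weak for this thesis, and you should learn that before booking the room.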